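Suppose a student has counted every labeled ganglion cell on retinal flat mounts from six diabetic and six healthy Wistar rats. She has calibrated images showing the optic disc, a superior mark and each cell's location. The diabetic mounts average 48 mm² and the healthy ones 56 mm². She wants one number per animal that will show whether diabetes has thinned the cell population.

The usual number is count divided by mount area, but this depends on where dissection ended.

An intact retina of area A and mean density D contains AD cells. Removing an area fraction f with density d leaves A(D − fd) cells on an area A(1 − f). Hence:

observed density = (D − fd) / (1 − f).

Dissection removes the sparse periphery, so d is below D. Taking f = 0.15 and d = D/3 for illustration, density rises about 12% while the count falls 5%, although no cell has died.

Since f varies between mounts and may be larger in disease, the error need not cancel. Imposing one anatomical boundary on every retina makes the excluded portion the same.

She should therefore map pixels by distance from the disc and angle from superior, then close relief cuts by laying thin rings out as centered rows without their cut pixels. Next she should intersect all twelve disc-aligned masks and divide each animal's count within the intersection by its area. The result describes that region alone.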